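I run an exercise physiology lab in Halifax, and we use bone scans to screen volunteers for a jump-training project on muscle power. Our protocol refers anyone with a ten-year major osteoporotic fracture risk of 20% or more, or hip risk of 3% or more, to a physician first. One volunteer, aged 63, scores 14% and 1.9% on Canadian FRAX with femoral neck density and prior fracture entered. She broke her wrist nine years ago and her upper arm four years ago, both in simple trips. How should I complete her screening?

Most people would compare the printout with the cutoffs and clear her, since prior fracture is already ticked. That tick cannot distinguish one break from several, however, and Canadian FRAX runs low after multiple old fractures even when it knows bone density.

Her wrist and arm count as two. Multiply major fracture risk by 1.3, giving 18.2%, and hip risk by 1.7, giving about 3.2%. The hip figure passes your cutoff, so refer her before she trains.

For other volunteers aged 40 or over, tally clinically diagnosed low-trauma fractures outside the skull, neck, hands, ankles and feet. Use the same two factors whenever the tally reaches two. A solitary clinical vertebral fracture takes only the 1.3 for major fracture risk. A solitary fracture elsewhere, hip included, takes neither. Anyone with a fracture in the past two years needs a separate adjustment for recency.

Send the physician both sets of figures. The hip factor is uncertain, lacks outside validation and may overstate the excess after exactly two fractures, so her result is borderline.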